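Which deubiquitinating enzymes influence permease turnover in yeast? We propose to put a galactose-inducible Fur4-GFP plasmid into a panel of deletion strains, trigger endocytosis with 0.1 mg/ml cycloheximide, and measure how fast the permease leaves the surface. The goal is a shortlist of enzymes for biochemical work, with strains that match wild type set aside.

Net surface loss equals internalization minus return. If a treatment removes return, strains differing only in recycling give matching curves. Cycloheximide is usually presumed to spare recycling, yet this dose prevents detectable return of plasmid-expressed Fur4-GFP in starved and refed *vps37Δ* cells. Extending that to unstarved deletions is an assumption, but matching curves can certainly mislead: *ubp2Δ* loses uptake normally in cycloheximide while retaining surface Fur4-GFP longer in uracil alone.

Therefore, shut off the promoter with glucose and compare drug-free clearance in 40 µg/ml uracil before discarding any strain.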